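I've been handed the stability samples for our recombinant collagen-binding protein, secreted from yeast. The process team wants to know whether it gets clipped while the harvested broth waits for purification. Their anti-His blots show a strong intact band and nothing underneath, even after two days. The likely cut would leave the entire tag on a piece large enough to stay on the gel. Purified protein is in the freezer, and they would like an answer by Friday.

First I need to establish that this antibody can see the clipped piece. A complete tag doesn't guarantee that, since fragments can blot much more faintly than the intact protein. I don't know how common this is, so I'll test ours.

I'll partly digest the purified stock, confirm the expected tagged fragment by mass spectrometry, and estimate its relative moles as Coomassie intensity over calculated mass. Then I'll spike dilutions into already denatured broth and blot them. If an amount we'd care about is invisible, those clean lanes are inconclusive, and I'll need another antibody or targeted mass spectrometry.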